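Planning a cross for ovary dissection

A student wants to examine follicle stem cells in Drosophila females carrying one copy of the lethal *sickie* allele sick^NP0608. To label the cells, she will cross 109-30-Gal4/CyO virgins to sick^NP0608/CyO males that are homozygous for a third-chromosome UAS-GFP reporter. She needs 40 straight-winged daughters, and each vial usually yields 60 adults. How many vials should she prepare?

She should change the cross, because it will give essentially no straight-winged adults. The 109-30-Gal4 insertion lies in *sickie* (*sick*) and fails to complement sick^NP0608. The daughters she wants would have both copies of the gene impaired.

The familiar calculation removes only CyO/CyO, leaves one third of adults straight-winged, and suggests four vials. It assumes that the driver is harmless. More generally, a class with viability v relative to its curly siblings makes up f = v/(2 + v) of adults. Collecting N females at A adults per vial takes 2N/(Af) vials on average. Here v is about zero, so no practical number suffices.

Always identify a driver's host gene before calculating yield. Rare survivors of this pairing have not been excluded, and the student can look for them in a pilot. Finding none among n adults sets an approximate 95% upper limit of 3/n on their frequency.

To study reduced *sick* function, she can drive RNAi, restricted to adults with temperature-sensitive Gal80. Her controls should also carry 109-30-Gal4.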